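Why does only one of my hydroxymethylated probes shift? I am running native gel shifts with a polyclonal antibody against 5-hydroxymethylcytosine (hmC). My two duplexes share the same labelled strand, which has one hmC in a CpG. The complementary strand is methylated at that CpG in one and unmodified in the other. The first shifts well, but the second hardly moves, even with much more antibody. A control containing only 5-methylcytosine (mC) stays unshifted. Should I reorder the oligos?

Best answer: Your oligos may be fine. An antibody's recognition of hmC can depend on the cytosine in the opposite strand, so that hmC/mC and hmC/hmC bind while hmC/C barely does. Your control cannot exclude this, because mC can help recognition while being poorly bound itself. Titrate the antibody against otherwise identical hmC/C, hmC/mC, hmC/hmC, mC/mC and C/C duplexes, and calculate shifted/(shifted + free). If hmC/mC exceeds hmC/C while mC/mC stays near zero, the partner strand matters. Evidence is limited to one polyclonal, so measure the effect for your lot.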